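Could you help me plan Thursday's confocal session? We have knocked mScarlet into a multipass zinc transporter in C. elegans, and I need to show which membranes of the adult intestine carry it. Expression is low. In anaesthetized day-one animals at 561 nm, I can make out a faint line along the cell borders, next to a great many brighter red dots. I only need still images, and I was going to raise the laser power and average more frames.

Those dots are probably autofluorescent gut granules, and more laser power will brighten them along with your transporter. Since you need only stills, fix the worms with hot water. This nearly abolishes gut fluorescence at 561 and 488 nm, yet mScarlet on a membrane-spanning protein will generally keep its brightness and position.

1. Wash adults in S medium and remove most of the liquid. Leave out levamisole, which causes fixation artifacts.
2. Add roughly 1 ml of 95°C water, cool promptly, and return the settled worms to S medium. Test times from a few seconds to a minute, keeping the shortest that clears the granules.
3. Image them alongside live siblings and untagged worms prepared both ways, without changing settings.
4. Confirm that untagged (fixed − background)/(live − background) is well under one, and that the tagged line looks equally bright and continuous wherever granules are absent.

Do that last check carefully, as the method rests on few samples. Judge lumen shape live, because heating makes it tubular. Any soluble, peripheral membrane, nuclear interior or mitochondrial co-marker also needs live imaging.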